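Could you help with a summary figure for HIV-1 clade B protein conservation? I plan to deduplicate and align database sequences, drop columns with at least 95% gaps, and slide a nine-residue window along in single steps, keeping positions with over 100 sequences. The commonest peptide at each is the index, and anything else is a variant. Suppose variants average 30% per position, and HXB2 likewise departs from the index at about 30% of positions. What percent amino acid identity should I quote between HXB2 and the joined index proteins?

The variant score responds to any mismatch within a nine-residue peptide. One substitution gives the same signal as nine, and a single substitution marks up to nine overlapping windows. HXB2 departing at 30% of positions therefore means that 70% of its nonamers match exactly. Reading this as 70% amino acid identity would greatly overstate divergence. If 30% of residues really differed at random, only about 4% of windows would match.

For independently scattered substitutions, residue identity raised to the ninth power equals 0.70, giving about 96.1%. Evenly separated substitutions, each spoiling nine windows, would give about 96.7%, which is approximately the upper limit.

Clustering can hide additional differences inside windows that already count as variant. This is realistic in HIV-1, especially in the Env variable loops, where insertions and deletions also contribute. An average of two substitutions per mismatched window would give about 93% identity. Reaching 70% would require virtually every residue in every mismatched window to differ, which is implausible. Clustering thus shifts the estimate by a few points.

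The expected identity is roughly 95%, with 96% as the simple independence estimate, but the exact figure must come from a direct alignment. Overlapping index peptides can disagree, so the index proteins should be joined by a stated rule, such as taking each central residue, and identical residues then counted against HXB2 with gap handling specified. The 30% should appear in the figure only as the proportion of nine-residue windows that differ.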